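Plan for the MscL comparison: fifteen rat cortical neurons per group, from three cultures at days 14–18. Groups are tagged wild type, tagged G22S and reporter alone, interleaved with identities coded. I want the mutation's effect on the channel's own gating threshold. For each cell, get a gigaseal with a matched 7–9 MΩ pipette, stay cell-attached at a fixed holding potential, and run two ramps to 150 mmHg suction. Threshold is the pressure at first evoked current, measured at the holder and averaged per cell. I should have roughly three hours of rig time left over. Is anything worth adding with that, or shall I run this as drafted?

Coded, interleaved groups take care of operator bias and drift, and the reporter group shows what suction evokes without MscL. Matched pipettes should keep patch size broadly comparable, while any small pressure offset at the holder is shared across groups.

I am less comfortable when I picture the channel during the ramp. Membrane has crept into the pipette as the seal formed, bringing cortical cytoskeleton still connected to a living neuron. Suction begins, and that cortex bears some of the load and restrains the dome. MscL responds only to the tension reaching its bilayer. By the second ramp, attachments may have torn or remodeled. The pressure at first current therefore reflects the neuron's mechanics as well as the protein.

Would that cancel between groups? It might, but these cells have spent days expressing their constructs, and a more easily opened channel could alter their cortex or volume regulation. Even identical cortical support could push wild type openings beyond 150 mmHg, leaving thresholds only for its most responsive patches. More cell-attached recordings would resolve neither problem, and the reporter cells have no MscL to reveal the shielding.

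At the end of the second ramp, however, the channel is still sitting in a sealed pipette. Pulling that patch inside-out removes the cell's turgor and much of its cytoskeletal support without requiring another seal. Three hours across 45 cells gives four minutes each, about enough for excision and two more ramps. Some patches will be lost, and curvature and channel number will still influence first opening, so this gives a cleaner relative threshold rather than an absolute gating tension.

I would spend the spare time excising each patch after its planned ramps and repeating them at the same transmembrane voltage, reporter patches included. If the G22S shift persists, I would take that as good support for an effect on the channel itself. If it changes substantially or disappears, I would base the channel claim on the excised comparison and report the cell-attached values as apparent thresholds in intact neurons.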